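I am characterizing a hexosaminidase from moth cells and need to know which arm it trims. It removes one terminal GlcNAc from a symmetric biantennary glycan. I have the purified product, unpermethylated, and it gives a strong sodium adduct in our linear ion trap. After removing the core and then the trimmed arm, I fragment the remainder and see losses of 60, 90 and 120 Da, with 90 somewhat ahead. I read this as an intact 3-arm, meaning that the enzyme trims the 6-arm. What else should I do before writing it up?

Reverse the cleavage order, starting from the whole product and removing the core last. Your present route can put the 90 Da loss ahead for either isomer, because a 1→6-linked mannose that has just lost its 3-arm gives about 4:6:1 for 60, 90 and 120 Da.

If the reversed route gives about 5:3.5:1, the surviving long arm is the 6-arm, and your enzyme trims the 3-arm. Keep your original conclusion only if the 90 Da loss is at least fivefold above each of the others. These ratios have limited support, so verify them with a known glycan on your trap.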